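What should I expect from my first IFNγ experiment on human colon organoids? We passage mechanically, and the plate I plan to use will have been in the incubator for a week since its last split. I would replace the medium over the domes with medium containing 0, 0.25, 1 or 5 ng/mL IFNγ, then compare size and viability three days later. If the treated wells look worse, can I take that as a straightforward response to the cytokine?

The usual approach is to mix IFNγ into the medium and compare with vehicle, and its flaw appears when that medium is the first one after a split. Effects on establishment then get mixed with effects on growth. In mechanically passaged mouse small-intestinal organoids, a normally tolerated dose given within minutes can reduce how many organoids form at all.

Your plate will be a week past its split, and you are only changing the liquid above the domes. The organoids will have formed before they see any cytokine, so there is no waiting period to add. The ordinary procedure will do.

1. Image each well just before treatment, recording the number and area of viable organoids.

2. Assign at least three wells to each concentration, with similar starting densities across the groups.

3. Dilute the IFNγ in warm growth medium, keeping the amount of vehicle equal throughout.

4. Remove the old medium without disturbing the domes, and put the treatment medium straight on.

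5. After three days, image the same fields with a live/dead stain. Calculate the fraction of the starting organoids still alive, and the final area divided by the starting area for each survivor.

6. Summarize by well, compare each concentration with vehicle, and repeat with independent cultures.

Be prepared for some death at the top of your range, since 5 ng/mL can be toxic to human colon organoids even when it is not given at seeding. That would be a real response to the dose. How your line behaves at the lower concentrations is something the series will have to tell you.

Run it as you describe. Where organoids stay alive but enlarge less than controls, conclude that IFNγ reduced their growth, and where more of them die, conclude that the concentration is toxic.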